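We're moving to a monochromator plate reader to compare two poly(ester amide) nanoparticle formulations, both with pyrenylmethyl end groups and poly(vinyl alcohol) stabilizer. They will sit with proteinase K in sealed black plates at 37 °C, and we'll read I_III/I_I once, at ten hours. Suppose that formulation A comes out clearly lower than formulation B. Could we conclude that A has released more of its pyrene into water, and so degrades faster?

Evaporation is the familiar hazard of a long, warm plate assay, and sealing the wells should control it.

The harder problem is that you are ordering two processes from a snapshot of an indirect signal. That works only if you know where each signal began, which way it travels, and that it keeps travelling that way. A reporter of its own microenvironment guarantees none of these.

A lower value for A could mean that it has barely been attacked, that it has gone through a maximum and come down, or simply that it started lower. You could therefore name the slower formulation as the faster, and the reading certainly wouldn't demonstrate release into water.

In cuvettes, intact particles of this family already read about 0.61, close to aqueous pyrene, possibly because the labels are hydrated or near the surface. Degradation raises the ratio to roughly 0.67–0.69. It can peak with particles still present and then settle near 0.65. I would suspect the same pattern in your wells, but a plate reader needs its own validation, including the direction of change.

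For each formulation, put intact particles beside a control hydrolysed in 2 mM NaOH for 24 hours at 37 °C, and check that the reader distinguishes them using the bands near 387 and 376 nm. Then run in kinetic mode with enzyme-free wells, reading every few minutes initially and continuing until the curves flatten. Subtract each starting value. If both curves rise and peak, rank the one that peaks earlier as faster.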